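Will more data wash out a false signal? In crystal screens for small-molecule binding, flexible protein loops differ from crystal to crystal and get flagged as bound compounds. Collecting more crystals of the same kind leaves the loops just as mobile and supplies further false events.

Likewise, daily images of developing cortex record a synaptic spot that has moved as a disappearance plus a new arrival. Imaging more mice reproduces the inflated turnover. In each case the scoring rule converts routine variation into events, every time it is used.

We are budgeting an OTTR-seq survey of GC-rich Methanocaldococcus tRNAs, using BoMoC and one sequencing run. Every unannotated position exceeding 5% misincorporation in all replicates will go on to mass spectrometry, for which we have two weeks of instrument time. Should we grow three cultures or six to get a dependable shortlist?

This shortlist relies on repetition to separate exceptions from a large ordinary background, but built-in errors repeat too. Our restless loops and wandering spots are unmodified G and C sites, which often exceed 5% in this protocol. Six cultures would still send them to the spectrometer and waste instrument time. Keep three, and make the cutoff depend on the base.

1. Test sites against their reference base's 75th-percentile rate, retaining those with adjusted p < 0.05. This alone won't exclude noisy G/C sites.
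2. Schedule retained sites first if they exceed 10% at G/C or 5% at A/U.
3. Hold the rest as moderate-confidence candidates for any spare time.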